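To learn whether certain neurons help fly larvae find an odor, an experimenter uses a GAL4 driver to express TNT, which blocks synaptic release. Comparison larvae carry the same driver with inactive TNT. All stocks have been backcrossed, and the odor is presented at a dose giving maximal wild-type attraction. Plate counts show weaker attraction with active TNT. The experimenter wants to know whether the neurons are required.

**1. Why is this difference not enough?**

The active UAS-TNT strain can apparently lower attraction without any driver, even at a dose that saturates wild-type behavior. Inactive TNT cannot mimic leakage of active protein, and backcrossing keeps the insertion. The cause is unproven and the evidence covers one odorant and assay, so check your own stocks.

**2. How should the dose be chosen?**

Cross each TNT line to the background strain. Test these two driverless groups and the driver with inactive TNT across several concentrations. Fix the lowest dose that attracts all three strongly and similarly, then run them alongside silenced larvae, with about 20 plates of 50 per genotype.

**3. What would support a requirement?**

Score each plate as (odor count − solvent count)/(their sum), and fit a driver-by-TNT-form ANOVA. In post-hoc tests, silenced larvae must fall below both driver with inactive TNT and active TNT alone. Subtract the driverless active-minus-inactive difference from the corresponding difference with the driver, and give a confidence interval. The conclusion holds only for that dose.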